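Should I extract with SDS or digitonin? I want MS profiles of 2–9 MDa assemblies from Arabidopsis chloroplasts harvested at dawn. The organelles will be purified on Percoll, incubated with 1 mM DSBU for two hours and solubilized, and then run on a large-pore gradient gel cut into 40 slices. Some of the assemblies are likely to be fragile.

Best answer: Notice that your sample is covalently reinforced before you try to dissolve it. Bonds that secure a complex can also fasten it to its surroundings, so getting it out may become harder than keeping it whole.

That is probably what DSBU does in crowded thylakoids. Whatever the mechanism, the treated chloroplasts largely resist digitonin, and you would discard much of your target with the pellet. Dodecyl maltoside is a poor compromise, recovering little above 2 MDa.

Choose SDS, and let the links protect the fragile assemblies. Mix the suspension with an equal volume of buffered 2% SDS, leave it for 20 minutes at room temperature, and clear for two minutes at 20,000 × g. Load the equivalent of 20 µg chlorophyll, beside an SDS lane without DSBU to check that the heavy signal depends on cross-linking. Omit Coomassie throughout, and put 0.1% SDS in the cathode buffer.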